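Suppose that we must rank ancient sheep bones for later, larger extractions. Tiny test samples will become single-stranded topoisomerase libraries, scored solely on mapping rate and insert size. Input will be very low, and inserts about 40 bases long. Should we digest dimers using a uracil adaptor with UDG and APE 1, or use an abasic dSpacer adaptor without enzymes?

The digestion targets a chemical feature that sample and waste have in common, so it can remove information along with the waste. Ancient DNA carries uracil from cytosine deamination, and this treatment can erase its 3′ C-to-T rise even after strand copying. That misleads anyone using the rise to measure damage or judge authenticity.

The loss is likely here too, but the ranking never uses that signal. It rests on mapping rate and insert size, which are similar with and without digestion. Meanwhile, dimers waste reads, and dSpacer controls them less effectively at very low input.

Use the uracil adaptor. Supplement each 50 µL PCR mix with 1 µL each of UDG and APE 1, and hold at 37°C for 15 minutes before fill-in. Then amplify, sequence and rank the bones as planned.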